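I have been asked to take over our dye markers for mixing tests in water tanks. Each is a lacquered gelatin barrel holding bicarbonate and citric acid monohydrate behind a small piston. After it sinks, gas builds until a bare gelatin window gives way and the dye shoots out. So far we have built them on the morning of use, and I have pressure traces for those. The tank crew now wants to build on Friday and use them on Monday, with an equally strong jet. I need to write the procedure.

My first thought is to dry the powder, but little water gets through lacquer, so the acid's own crystal water helps drive the reaction. Without it, gas comes more slowly. Meanwhile the wet gelatin window appears to weaken, and it opens when the rising pressure meets its falling strength. Drying could therefore cost me more than half the burst pressure. Granulated or coated powders would also be too slow.

For one weekend, I should dry the air instead.

1. I will leave the monohydrate undried and use 1.2 parts bicarbonate to one part acid by mass, about 420 mg for a size 000 barrel.
2. I will mix, fill and seal at 15–19% relative humidity in a nitrogen-purged box, closing seams with UV-curing glue.
3. I will heat-seal the markers in foil pouches in that same air.
4. I will store them at room temperature without desiccant, since cold and desiccant both embrittle gelatin.

They should fire about as hard, though later. If the crew also needs constant timing, I will keep the dry air, vacuum-dry the acid at 55 °C for three nights, and protect the window while pressure builds. That means replacing the lacquer beside the powder with a more water-permeable polyurethane, then giving body and window three dips in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. The polyurethane alone will not help. The markers would need 30 minutes in simulated gastric fluid before entering a tank buffered like intestinal fluid. An hour in acid could rupture them.

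The evidence for these settings is thin and our geometry differs, so I will record pressure against time for at least five fresh and five stored markers, noting humidity, lag, slope and failure location. Clumps and wall holes would suggest premature reaction, while a long lag with intact walls would suggest too little water. The deciding test is whether absolute pressure meets the crew's need.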